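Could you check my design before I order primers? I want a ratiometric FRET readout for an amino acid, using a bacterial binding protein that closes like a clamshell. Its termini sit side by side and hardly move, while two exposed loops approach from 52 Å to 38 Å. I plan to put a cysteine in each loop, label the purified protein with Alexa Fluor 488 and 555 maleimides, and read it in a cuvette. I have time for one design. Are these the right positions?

A hasty answer would send you to the termini and cost you a useful distance change. That advice belongs to sensors made with two fluorescent proteins. Inserting such bulky domains into moving loops can disturb folding or closure, while tightly tethered terminal fusions can respond without moving apart, probably by rotating.

Your labels are small dyes on flexible tethers. They add little bulk and usually rotate enough to average out their orientation, so displacement is a sound guide. Keep your loops.

1. Look up the Förster radius, R0, and calculate E = 1/[1 + (r/R0)^6] at both distances. If both lie well below R0, choose a pair with a shorter radius, ideally near 45 Å.
2. Replace any other exposed cysteines, label the protein, and remove free dye.
3. Record emission spectra with and without ligand. The donor peak should fall as the acceptor peak rises.
4. Check that singly labelled controls do not respond, and that their anisotropy is low, as expected for mobile dyes.
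5. Titrate the ligand and likely competitors to calibrate the ratio.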